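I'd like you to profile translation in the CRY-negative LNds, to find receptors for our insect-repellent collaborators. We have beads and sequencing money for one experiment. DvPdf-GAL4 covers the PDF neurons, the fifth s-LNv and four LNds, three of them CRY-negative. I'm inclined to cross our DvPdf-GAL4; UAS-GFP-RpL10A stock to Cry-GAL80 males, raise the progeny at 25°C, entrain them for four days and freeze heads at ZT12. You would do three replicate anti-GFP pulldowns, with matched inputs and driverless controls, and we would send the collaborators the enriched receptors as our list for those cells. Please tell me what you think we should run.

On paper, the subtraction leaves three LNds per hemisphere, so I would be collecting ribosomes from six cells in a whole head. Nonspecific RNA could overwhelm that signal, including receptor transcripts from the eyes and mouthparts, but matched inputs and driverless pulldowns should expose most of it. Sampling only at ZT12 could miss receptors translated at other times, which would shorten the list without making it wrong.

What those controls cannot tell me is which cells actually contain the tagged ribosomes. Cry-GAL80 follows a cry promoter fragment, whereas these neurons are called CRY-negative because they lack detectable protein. A protein stain therefore cannot tell me how much repressor each cell makes. I need to ask whether the unwanted cells will really go dark, since GAL80 has to be plentiful enough to bind up their GAL4. Even partial escape among the more numerous PDF neurons could rival my six cells.

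No argument from the promoters settles this, and it took looking at such flies to find out. DvPdf-GAL4 tends to remain active in the PDF-positive s-LNvs with a single Cry-GAL80 copy, although they contain CRY. The CRY-negative LNds seem to keep their label too, though that is less well established. Too little GAL80 is the likely, unproven explanation. We would risk sending s-LNv receptors out under the LNd name.

I will build flies carrying both Cry-GAL80 and Pdf-GAL80, then stain about ten brains for GFP, PDF and CRY beside controls without GAL80. The pulldowns go ahead once GFP is essentially confined to the CRY-negative LNds, with none in PDF cell bodies or projections.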